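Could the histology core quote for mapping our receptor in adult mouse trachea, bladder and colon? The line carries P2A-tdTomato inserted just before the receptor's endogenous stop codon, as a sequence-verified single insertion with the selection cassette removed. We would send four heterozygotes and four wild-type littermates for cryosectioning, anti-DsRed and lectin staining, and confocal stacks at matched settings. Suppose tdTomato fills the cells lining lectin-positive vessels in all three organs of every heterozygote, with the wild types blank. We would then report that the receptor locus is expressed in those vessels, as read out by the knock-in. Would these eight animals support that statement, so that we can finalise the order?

With P2A just before the endogenous stop, you make roughly one tdTomato for each receptor translated from the tagged allele. A heterozygote has only one such allele, so a weakly expressed receptor could be hard to see. That would complicate a blank result, but your scenario has filled cells, so sensitivity would already have proved sufficient.

Could something else fill them? Elastin and red cells autofluoresce, antibodies can stick to vessels, and bright lectin can bleed into a neighbouring channel. All of those should be just as strong in wild-type littermates stained and imaged identically, so blank wild types put them well below your signal. A stray insertion or a selection cassette's promoter could give real but misleading expression, but the verified single insertion and cassette removal deal with both. Uptake from other cells is also a poor explanation: the reporter is cytosolic, little should escape, and scavenged traces would tend to appear in vesicles instead of filling the lining of vessels in three organs.

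The reporter can outlast the receptor, perhaps by days, but that is short beside the age of an adult mouse. Unlike a permanent Cre lineage mark, it needs continuing or recent production, so embryonic expression would not explain it. It also separates from the receptor and says little about that protein's surface abundance or activity, but your wording claims neither. Likewise, endothelium and pericytes can lie within a micron of each other, yet both belong to the vessel, so a statement about expression in those vessels does not depend on resolving them.

As for numbers, you are describing presence against a blank background, with no small difference to estimate. Four positives and four negatives sorting perfectly by genotype would happen in the predicted direction only once in 70 random assignments, and each animal shows consistency across three tissues.

Those eight animals would support the statement as you have worded it, so go ahead and finalise the order.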